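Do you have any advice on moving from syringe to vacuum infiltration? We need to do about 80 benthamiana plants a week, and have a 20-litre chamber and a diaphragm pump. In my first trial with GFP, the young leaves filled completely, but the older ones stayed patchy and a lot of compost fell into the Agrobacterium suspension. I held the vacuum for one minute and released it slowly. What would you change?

I'd first pull a deeper vacuum, since older leaves give up their air less readily. Aim for 50 to 100 mbar absolute, hold for one to two minutes after reaching it, then vent within a few seconds to drive the liquid in. Keep every leaf submerged.

If patches remain, add 0.01 to 0.02 percent Silwet L-77 and repeat the cycle. If the gauge stalls, check the lid seal and pump rating. Plants four to five weeks old work best, and the oldest leaves can simply be left out of the harvest.

To contain the compost, cover each pot with a slit plastic disc or foil, and water the day before so it holds together. A rack supporting four inverted pots above the liquid should get 80 plants done in about two hours.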